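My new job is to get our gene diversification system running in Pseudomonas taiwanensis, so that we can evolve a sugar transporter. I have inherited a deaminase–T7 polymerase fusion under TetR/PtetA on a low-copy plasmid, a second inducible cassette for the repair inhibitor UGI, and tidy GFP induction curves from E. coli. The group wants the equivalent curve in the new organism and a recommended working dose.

I could repeat the dose series and allow for a higher baseline, but that assumes there is still a switch. In EM42-derived P. putida, TetR/PtetA on low-copy pSEVA221 can be essentially fully on, with about 1-fold induction, despite good control in E. coli. The cause is unknown and the evidence is slim. Other labs get varied induction from Tet designs, some with the same name. My species could go either way, so I will treat our cassette as on until tested.

First, I will put GFP in our exact cassette and backbone.

Second, I will run cytometry on both hosts with no inducer and with 0.5 µM anhydrotetracycline, sampling at zero, one and two hours. Each host needs empty-vector cells. That control matters most, because using uninduced cells as the blank would make an always-on promoter look dead.

Third, I will use the medians to calculate (induced − empty)/(uninduced − empty). Separate peaks justify the requested dose curve. Bright peaks lying together, with a ratio near one, mean constitutive expression and no dose to recommend.

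Fourth, I will ask whether we need timing. If so, a failed regulator must be retuned or replaced. Continuous evolution could go ahead, provided we count mutagenesis from plasmid entry and set its strength through deaminase choice and uracil repair. Going by P. putida, lamprey deaminase without uracil-DNA glycosylase should be far stronger than either lamprey with repair intact or rat without it.

Fifth, I will test the UGI switch by its function, since it could also be on already. With pyrF between a T7 promoter and terminator, I will divide dilution-corrected counts on uracil plus 5-fluoroorotic acid by counts on uracil alone, with and without UGI's inducer. A strain lacking UGI gives the baseline, and each repair background gets a polymerase-only control.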